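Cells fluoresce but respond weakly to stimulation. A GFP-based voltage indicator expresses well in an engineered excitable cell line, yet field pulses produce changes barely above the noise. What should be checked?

First check whether the pulses actually excite the cells. The quickest test is to raise extracellular potassium to about 50 mM while imaging. A clear fluorescence change points to stimulation or acquisition speed, whereas little change points to depolarised cells or poor sensor localisation or sensitivity.

If potassium works, confirm that the electrodes are immersed and delivering current, then try 1 to 10 ms biphasic pulses, increasing from about 5 to 50 V/cm. Use a confluent monolayer if the cells are coupled, since propagation helps recruit them. Image at around 500 Hz or faster, cropping and binning as needed, because long exposures average away brief spikes. Averaging 20 stimulus-locked trials helps reveal small responses.

If potassium does little, check the resting potential. Engineered lines can lose Kir expression with passage, leaving their sodium channels inactivated, so try an early vial under the correct selection. Also look for a crisp fluorescent outline. Bright intracellular protein adds light without signal, and lowering expression, selecting membrane pixels and subtracting background often help. Make sure the analysis expects the right sign, as many GFP-based indicators dim on depolarisation.

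If the cause is still unclear, patch a few cells. A step from −70 to +30 mV tests the indicator directly, and current injection shows whether the cells can fire. If an ASAP-type indicator responds weakly even under clamp and the line overexpresses Kir2.1, the channel may be interfering with the sensor itself. Repeat the step in cells without Kir2.1, and if the response is larger, try less Kir2.1 or substitute Kir2.2, checking that the cells still fire.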